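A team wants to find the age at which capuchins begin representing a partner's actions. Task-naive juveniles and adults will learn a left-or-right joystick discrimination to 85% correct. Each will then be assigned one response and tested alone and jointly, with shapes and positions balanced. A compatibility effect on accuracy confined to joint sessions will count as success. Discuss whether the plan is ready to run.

Model answer: The control changes the problem from choosing an action to deciding whether to act, without teaching the change. Subjects may then act regardless of the cue, and an unvarying response cannot produce a difference between balanced trial types.

A monkey doing this alone scores 50% at both compatibility levels, automatically satisfying half the definition of success. The team could assign an age of onset to a social ability that it has never demonstrated.

The plan therefore needs proof of selective withholding, since the solo zero may be an artifact. Findings differ across laboratories, so go and no-go response rates should be inspected for every animal at each age. Those responding to nearly everything need go/no-go training with central shapes and rewards for waiting, until they reach 80% in two consecutive 40-trial blocks at the full response window. Both conditions should follow that training, as the supposedly social effect may then occur alone.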